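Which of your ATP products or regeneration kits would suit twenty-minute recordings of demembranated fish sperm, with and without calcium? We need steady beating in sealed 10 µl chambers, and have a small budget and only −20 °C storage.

I don't sell products, but I'd skip the kits and buy ATP, creatine phosphate and creatine kinase separately from any biochemical supplier. That is usually cheaper, and all three keep at −20 °C.

1. Buy ATP disodium salt, at least 99% pure and specified as low in vanadium, since vanadate inhibits dynein. Make a 100 mM stock, neutralise it to pH 7 and freeze small aliquots. For many species, start at 0.1 to 0.2 mM for an easily filmed beat, or 1 mM for faster beating. For zebrafish, start near 50 µM, because even 150 to 200 µM can prevent beating at pCa 4. That limit may not hold for other species or buffers, so titrate ATP in your highest calcium and use the same level in both conditions.

2. Buy creatine phosphate as the disodium salt. Freeze aliquots at 0.5 M and use it at 5 to 10 mM. One gram covers thousands of chambers.

3. Buy the smallest pack of lyophilised rabbit muscle creatine kinase. Keep the powder dry, make small stocks at about 2,000 U/ml in neutral buffer with 50% glycerol and 1 mM DTT, and add 10 to 20 U/ml on the day. This is the least stable component, so avoid a frost-free freezer.

Make one master mix and split it for the EGTA and calcium conditions. Calculate the additions with MaxChelator, keeping free magnesium at 1 to 2 mM in both, and recheck the pH, because calcium releases protons from EGTA. For salmon or trout, include about 10 to 20 µM cAMP. Keep the sperm dilute, block the glass with BSA and seal with petroleum jelly or VALAP, as nail varnish solvents can stop beating.

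Before collecting data, measure frequency at 0, 10 and 20 minutes at constant temperature, aiming for less than about 10% drift. If both conditions slow, halve the sperm concentration and try fresh enzyme. If only the calcium chambers fail, try lower ATP and then lower free calcium for immediate arrest, or leupeptin for gradual decay.

If you already have ATP and your sperm beat well in calcium at 1 mM ATP, run that test first with ATP alone. With very dilute sperm it may hold for twenty minutes, saving you the other two purchases.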